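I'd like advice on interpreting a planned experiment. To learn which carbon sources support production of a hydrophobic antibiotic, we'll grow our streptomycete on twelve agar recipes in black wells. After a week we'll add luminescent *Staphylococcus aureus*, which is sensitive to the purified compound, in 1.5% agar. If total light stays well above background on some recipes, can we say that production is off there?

Resistance would be most people's first concern, but your reporter is known to be sensitive.

Sensitivity only counts once the compound arrives, though, and yours must pass through intervening material. Failure to arrive then reads as absence. In protein chemistry, peroxide bonds surface cysteines yet largely misses buried pairs, probably because the surrounding protein bars the way.

Your equivalent of the buried pairs is the reporter at the well's margin. It can go on glowing while cells above the colony die, probably because hydrophobic antibiotics cross agar poorly. So you couldn't draw that conclusion, and might reject a recipe that supports ample production.

Replace the overlay with 100 µL of broth containing reporter at 5 × 10^5 CFU/mL, and measure at 24 and 48 hours. Competition may differ among recipes, so run a nonproducer on each, and score production only where light drops to the blank mean plus four standard deviations or lower. Report the remaining recipes as "production not detected", since small amounts can still be missed.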